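# Amine-coupled streptavidin agarose binds twice as much biotinylated albumin as an oriented dextran-anchored resin

When preparing affinity resin, you might expect oriented anchoring through a fused dextran-binding domain to give more capacity than random amine coupling. Yet streptavidin mutein M18 amine-coupled to Affi-Gel 15 binds about twice as much heavily biotinylated bovine serum albumin (BSA) per millilitre as Sephadex G-100 saturated with the fusion M18-L-DBD. Assuming complete amine coupling, the fusion resin binds about 1.5 times as much BSA per tetramer but carries only a third as many tetramers.

The amount of ligand limits the fusion resin's capacity. Sephadex saturates at roughly 5 nmol of tetramer per ml, and lower still with a bulkier SnoopTag/SnoopCatcher fusion. The anchors and linkers may occupy extra bead surface, but this isn't proven, and the pores may instead exclude these large fusions. Random orientation or lysine modification may explain amine coupling's lower efficiency, but neither is established.

The ranking holds for BSA bearing about twelve biotins. Don't assume it holds for other supports, ligands or targets. Chemical coupling doesn't guarantee high density either: commercial streptavidin Sepharose can carry about as little ligand as the fusion resin.

1. Identify what is scarce. M18-L-DBD remains a good choice when preparation time matters more than bed volume, because it is purified and immobilized from crude extract in one step. For singly biotinylated proteins, use amine-coupled M18. The fusion resins hold them too weakly, though this is less certain.

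2. Expect at most about 1 mg of BSA per ml on M18 Affi-Gel or 0.5 mg on saturated M18-L-DBD resin, and load below that. Running the fusion resin half saturated, which is intended to let detached ligand rebind, works but halves capacity again.

3. Rank other candidates by ligand density multiplied by targets bound per ligand. Capacity in mg/ml is density in nmol/ml × targets per ligand × target mass in kDa ÷ 1,000, counting each tetramer as one ligand. Treat this as a first estimate, since binding per ligand may change with the support or target.

4. Check a new resin or target by overloading a small bed and a ligand-free blank for your working contact time. Subtract the protein in the flow-through and washes from the input. Measure the eluate too, because binding does not guarantee recovery.

5. When bed volume is limiting, amine-couple 1 mg of M18 per ml of Affi-Gel 15 for about twice the saturated fusion resin's capacity. Start with dense amine coupling in similar systems too.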